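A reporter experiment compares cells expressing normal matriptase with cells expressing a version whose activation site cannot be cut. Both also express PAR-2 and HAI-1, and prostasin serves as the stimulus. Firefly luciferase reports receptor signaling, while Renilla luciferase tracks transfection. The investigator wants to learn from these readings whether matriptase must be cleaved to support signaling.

Supply prostasin by coexpressing its full-length, active, membrane-anchored form. To see why, write firefly/Renilla as B + S, where B is the matching no-matriptase background and S is the matriptase-dependent signal. Dividing by B gives 1 + S/B.

S requires both competent matriptase and productive contact with prostasin, so a value near one could reflect failure of either. Soluble prostasin works for wildtype but fails for the locked zymogen, possibly because that weaker enzyme needs a membrane neighbor. Wildtype therefore cannot validate the stimulus. With coexpression, expect similar signals from both forms.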